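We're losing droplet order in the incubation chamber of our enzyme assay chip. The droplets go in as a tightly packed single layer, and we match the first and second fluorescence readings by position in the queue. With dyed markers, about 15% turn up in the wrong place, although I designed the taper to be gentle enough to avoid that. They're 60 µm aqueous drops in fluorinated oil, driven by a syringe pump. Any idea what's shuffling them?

Most likely it's the taper itself. Whenever the number of rows changes, packed droplets must swap neighbours, however gentle the angle. Film your dyed markers and see where order first breaks.

- Swaps in the taper call for a constant row count or, more reliably, a single file delay line about 50 to 60 µm wide and deep. Check the back pressure. If your design assumed contacts shrink to zero before swapping, check that on film, since in very dense, slow packs they may collapse while still roughly as long as the oil pockets between drops are wide.
- If central lanes overtake the edges, wall drag is shearing the pack. Drain more oil upstream so it moves as a plug.
- Scattered swaps near odd-sized drops suggest polydispersity or merging, so keep diameter variation below 3% and check the surfactant.
- Periodic bursts suggest pump pulsation, which a smaller glass syringe reduces.

If you can't redesign, inject a random pattern of dyed drops, realign the readings against it and discard ambiguous stretches.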